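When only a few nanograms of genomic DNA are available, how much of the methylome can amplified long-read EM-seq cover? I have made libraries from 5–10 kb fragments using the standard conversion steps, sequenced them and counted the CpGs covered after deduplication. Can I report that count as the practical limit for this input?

That figure would blame the input for losses that may come from the preparation. Standard denaturation, at 85 °C with 20% formamide, probably breaks some long strands before they are amplified. Neither deeper sequencing nor extra PCR can recover their information.

Before quoting a limit, remake the library with about 67% formamide at 80 °C, which improves yield and appears to improve complexity. Following protection and bead cleanup, combine the entire sample, in 6.6 µL, with 13.4 µL formamide. Incubate for 10 minutes, cool immediately on ice, and bring it to 100 µL with the deamination reagents. APOBEC remains active, so leave the formamide in. Finish with your usual purification, uracil-tolerant long-range PCR and size selection.

The evidence is still slim, and differences between runs can mislead, so process a standard aliquot alongside with identical cycling. Downsample to equal depth before counting duplicates and CpGs, since the richer library may produce slightly less raw data. Also examine an unmethylated control, because cytosines that escape deamination are called methylated.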